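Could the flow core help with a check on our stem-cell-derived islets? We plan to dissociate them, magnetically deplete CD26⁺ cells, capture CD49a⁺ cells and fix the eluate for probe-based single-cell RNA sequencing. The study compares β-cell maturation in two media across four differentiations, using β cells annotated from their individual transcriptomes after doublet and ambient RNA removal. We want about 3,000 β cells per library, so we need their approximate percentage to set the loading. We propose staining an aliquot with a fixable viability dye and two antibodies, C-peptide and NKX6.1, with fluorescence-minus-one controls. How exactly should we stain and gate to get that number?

Which other cells could look like β cells here? Polyhormonal α-like cells can contain C-peptide, but they mostly lack NKX6.1, and CD26 depletion reduces them. Enterochromaffin-like cells can express NKX6.1 and survive enrichment, but they generally lack strong C-peptide. Requiring both markers handles most of each.

Could real β cells go uncounted? Some with low NKX6.1 will. Would that harm the comparison? I doubt it. The stain only sets loading, and the transcriptomes decide identity. A modest undercount just gives you extra β cells. Could the capture reagent interfere? If it uses PE, I would simply leave that channel free.

So how would I stain? Take about 200,000 cells from each eluate before the sequencing fixation, plus extra for controls. Stain with viability dye in protein-free PBS for 20 minutes, then wash. Fix in 4% paraformaldehyde for 15 to 20 minutes. Block and permeabilise for 30 minutes in 5% serum with 0.1% saponin. Add titrated, directly conjugated antibodies in that buffer for an hour at room temperature. Wash twice and acquire at least 10,000 live singlets.

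For gating, compensate with single stains, exclude debris, select singlets, and keep cells negative for the viability dye. Plot C-peptide against NKX6.1. Use the fluorescence-minus-one controls to place the lower boundaries, and count the distinct double-positive population. Apply the same rule to both media.

How does that become a loading number? Divide 3,000 by the double-positive fraction of live singlets. At 60%, you need 5,000 usable cells. Then scale up for your platform's recovery and normal filtering losses.

I am confident this panel is adequate for an approximate percentage. Run it as proposed, with no extra markers.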